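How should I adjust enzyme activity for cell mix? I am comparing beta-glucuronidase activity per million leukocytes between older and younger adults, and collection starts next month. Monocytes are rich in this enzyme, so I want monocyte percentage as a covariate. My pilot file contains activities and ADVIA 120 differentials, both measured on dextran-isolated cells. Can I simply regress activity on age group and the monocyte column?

Get that covariate from flow cytometry with lineage markers on each fresh suspension, then fit your regression. Dextran isolation causes neutrophils to lose myeloperoxidase, and the ADVIA consequently labels some as monocytes. Because neutrophils are so much more numerous, misreading just a tenth could double your monocyte figure. Your current column therefore mixes cell composition with degranulation, and adjusting for it could distort the age effect. Keep the analyser's baso-channel total as your activity denominator, since nuclear measurements are unaffected. The error rate is unknown, so compare both monocyte estimates in your first samples.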